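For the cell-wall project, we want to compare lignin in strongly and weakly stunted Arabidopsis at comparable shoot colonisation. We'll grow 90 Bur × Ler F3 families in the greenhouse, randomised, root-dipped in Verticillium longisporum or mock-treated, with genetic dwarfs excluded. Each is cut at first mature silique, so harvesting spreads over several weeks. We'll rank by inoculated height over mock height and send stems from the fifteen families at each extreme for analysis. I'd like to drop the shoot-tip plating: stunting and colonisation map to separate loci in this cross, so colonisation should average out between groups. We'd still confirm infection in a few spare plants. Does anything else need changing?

Separate loci suggest that stunting and colonisation can be inherited independently. Does that make colonisation equal in two groups chosen for extreme stunting? It would help if the groups were selected purely on genotype at unlinked loci, but they are selected on measured height, which also reflects how each infection went. A family whose plants were lightly infected may look tolerant simply because little fungus reached the shoot. Taking the extremes can concentrate such cases.

Harvest timing adds another route. Cutting at first mature silique matches developmental stage, but gives some families several more weeks of fungal growth and stem lignification. Development can also influence both when Verticillium enters the shoot and how much elongation remains to be stunted. If the height ranking tracks maturity, the groups could differ systematically in colonisation even with distinct major loci. That is a risk rather than a certainty, but fifteen families per group would not average away a systematic difference.

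Do the other safeguards cover it? Randomisation deals with greenhouse position, while mock ratios and excluding dwarfs deal with inherent stature. None measures fungus. A few infected spare plants would show that the inoculum worked, without revealing colonisation in the thirty families being compared.

This matters because vascular infection can itself induce lignification, and lignin may in turn restrict fungal spread. A difference between your groups could then reflect fungal abundance, which is precisely what you meant to hold comparable. Could you wait and plate only the selected families? The ranking will not be complete until the last harvest, and plating needs fresh tissue, so the opportunity for early families would have passed.

Keep the shoot-tip plating for every inoculated family as it is cut. Then choose strongly and weakly stunted families matched on colonisation and, as closely as possible, harvest date. If the extremes already match, send them as planned. If they do not, move inward in the ranking until they do, accepting a smaller contrast in stunting.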